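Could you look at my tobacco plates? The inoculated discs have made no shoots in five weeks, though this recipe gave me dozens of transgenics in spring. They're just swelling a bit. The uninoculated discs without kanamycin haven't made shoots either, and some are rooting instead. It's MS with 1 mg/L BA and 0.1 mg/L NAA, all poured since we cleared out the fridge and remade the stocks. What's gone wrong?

My best bet is the new BA stock. Your controls failed too, which points to the medium, and rooting suggests auxin with too little cytokinin.

1. The BA may be weak, precipitated or omitted. Look for crystals and check the arithmetic. Dissolve 50 mg in about 1 mL of 1 M NaOH, make up to 50 mL, and use 1 mL per litre.
2. The NAA may be too strong, or the labels swapped, so remake that too.

Compare uninoculated discs on your current medium, medium with only BA replaced, and medium with both replaced. Buds within three weeks will identify the culprit. If all fail, borrow working BA and MS.

Move any green inoculated discs onto corrected medium with their antibiotics, as some may recover, but start a fresh transformation too.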